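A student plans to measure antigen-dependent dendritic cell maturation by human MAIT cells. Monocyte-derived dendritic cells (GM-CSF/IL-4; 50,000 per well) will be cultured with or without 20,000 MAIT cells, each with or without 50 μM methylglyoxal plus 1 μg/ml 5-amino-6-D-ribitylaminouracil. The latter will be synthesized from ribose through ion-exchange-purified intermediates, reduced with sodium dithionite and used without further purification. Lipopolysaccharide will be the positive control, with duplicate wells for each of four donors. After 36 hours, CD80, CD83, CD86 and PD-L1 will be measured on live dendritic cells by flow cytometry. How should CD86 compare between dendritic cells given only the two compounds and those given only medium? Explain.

Surface CD86 reports dendritic cell activation from any source, including innate receptors, cytokines and CD40 ligation. The two compounds condense to form 5-OP-RU, which loads onto MR1, but displaying this ligand is not itself a maturation signal. Without MAIT cells to recognise it, any rise would need another cause.

One candidate is endotoxin in the unpurified preparation, since these cells respond to roughly 0.1 ng/ml. At 1 μg/ml of compound, however, that requires about one part in ten thousand by mass, or roughly 1,000 endotoxin units per milligram. This would be heavy contamination for a chemical synthesis from ribose with no bacterial step. Badly kept water or resin could supply it, but ordinary handling followed by dilution into culture is unlikely to.

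Chemical stress could also raise CD86 or hide a response by injuring cells. Even a several-fold excess of dithionite over the roughly 3.6 μM compound would leave only tens of micromolar sulfite and related salts, which should be tolerated. Methylglyoxal at 50 μM is partly consumed by medium components and cellular glyoxalase, and is below the concentrations usually needed for marked toxicity. Live-cell gating also removes nonspecific staining of dead cells.

CD86 should therefore be about the same with the two compounds as with medium alone, at each donor's immature baseline and well below the lipopolysaccharide control. A substantial antigen-dependent rise should require MAIT cells, and the planned compounds-only wells would expose an unexpectedly stimulatory batch.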